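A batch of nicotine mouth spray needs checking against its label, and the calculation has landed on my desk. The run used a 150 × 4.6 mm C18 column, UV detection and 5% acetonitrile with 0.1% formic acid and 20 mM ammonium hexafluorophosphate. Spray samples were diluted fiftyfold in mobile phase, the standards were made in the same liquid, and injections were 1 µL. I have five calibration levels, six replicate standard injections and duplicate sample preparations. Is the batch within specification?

Tiny injections can give distorted, changing nicotine peaks when the retaining counterion is dilute, around 5 mM, and the sample arrives in a solvent such as methanol. Here the samples and standards are in mobile phase, which already contains 20 mM salt. The injected liquid closely matches the eluent and carries its own counterion, so that cause is absent. I have no reason to add salt, reduce the volume or run solvent comparisons.

I will use ordinary external calibration. First I will check the existing replicate standards against the procedure's limits for precision and tailing. Next I will fit area = slope × concentration + intercept, inspect the residuals and confirm that the samples fall within the calibrated range.

For each preparation, the spray concentration is 50 × (area − intercept)/slope. Dividing by the labeled concentration and multiplying by 100 gives the percentage of label claim. If system suitability passes and the duplicates agree within the allowed difference, I will report their mean and compare it with the specification as usual.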